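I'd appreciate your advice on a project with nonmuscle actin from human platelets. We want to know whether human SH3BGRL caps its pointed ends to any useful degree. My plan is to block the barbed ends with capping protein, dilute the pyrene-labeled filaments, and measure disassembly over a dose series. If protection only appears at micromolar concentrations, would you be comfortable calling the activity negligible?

Disassembly data can greatly understate a capper's effect on growth. With purified skeletal muscle actin, SH3BGRL inhibits pointed-end elongation at doses some two orders of magnitude below those that slow disassembly, unlike tropomodulin-3. That ratio isn't established for platelet actin, but anything similar would overturn your conclusion.

Grow barbed-end-capped platelet actin seeds with 2 µM monomers, 8% pyrene-labeled. Compare initial slopes at zero, 1%, 10% and 100% of SH3BGRL's half-maximal disassembly dose, including a 0.2 µM tropomodulin-3 control. If the small doses work well, run full titrations and publish both midpoints.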